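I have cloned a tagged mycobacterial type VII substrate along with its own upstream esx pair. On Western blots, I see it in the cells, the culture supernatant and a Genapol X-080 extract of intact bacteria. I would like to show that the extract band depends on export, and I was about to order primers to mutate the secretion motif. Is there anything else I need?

Order primers to delete both esx genes instead. A motif mutation can abolish the supernatant band without weakening the Genapol band, which would make your signal look like background. Deleting the pair can remove both bands.

Keep the promoter, ribosome-binding site and tagged substrate gene intact. Blot whole cells, supernatant, extract and extracted pellet from both strains, including lysis and native surface markers. The control passes if substrate remains clearly detectable in cells but disappears from both extract and supernatant. Do that check, since this advice rests on a single substrate.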